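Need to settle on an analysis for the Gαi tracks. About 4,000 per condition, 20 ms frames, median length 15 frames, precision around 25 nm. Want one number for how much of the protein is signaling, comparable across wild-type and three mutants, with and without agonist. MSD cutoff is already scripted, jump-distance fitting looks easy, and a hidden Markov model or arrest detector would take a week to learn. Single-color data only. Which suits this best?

Use jump-distance fitting and report the slow fraction. You have over 50,000 steps per condition, whereas MSD estimates from 15-frame tracks are too noisy for a reliable cutoff.

Fit two components with diffusion coefficients shared across conditions so the fractions are comparable, adding a third only if residuals demand it. Include localization error, which adds about 0.03 µm²/s to apparent diffusion. Bootstrap by cell, and cap the steps per track so long-lived slow molecules don't dominate.

The slow fraction is only a proxy for signaling, so check that agonist shifts it in wild-type and that pertussis toxin blocks the shift. An inactive mutant that holds on to the receptor could also look slow. That's uncertain for Gαi, so check your mutant ranking against cAMP inhibition.

A hidden Markov model is worth the week if you later need switching rates, and an arrest detector if you need pause locations, but both benefit from longer tracks.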